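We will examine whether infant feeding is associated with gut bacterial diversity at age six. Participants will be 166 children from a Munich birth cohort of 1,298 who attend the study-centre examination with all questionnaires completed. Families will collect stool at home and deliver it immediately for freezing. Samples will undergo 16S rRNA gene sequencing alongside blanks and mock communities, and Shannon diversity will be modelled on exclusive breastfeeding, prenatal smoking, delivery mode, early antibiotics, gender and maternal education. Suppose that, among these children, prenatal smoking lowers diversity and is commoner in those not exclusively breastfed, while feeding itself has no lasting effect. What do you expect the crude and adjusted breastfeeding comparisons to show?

If this analysis misled me despite clean blanks and accurate mock communities, I would look at what happened before the laboratory. Only 166 of 1,298 children take part, probably from better-educated families who smoke less. That could limit generalisation, but the stated relationships hold among these very children. To create a feeding association, participation would have to depend jointly on feeding and on diversity or its unmeasured causes, and I see little reason to expect that strongly.

I also wonder about unreported smoking, which would leave some confounding after adjustment. However, the crude gap is only the smoking effect multiplied by the difference in smoking prevalence. As a rough illustration, a loss of 0.3 Shannon units and a 15-point prevalence difference would give about 0.045 units. Misreporting would leave just part of that, probably too little to notice here.

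I therefore expect the crude comparison to show somewhat higher diversity in exclusively breastfed children, though not necessarily significantly so, because fewer were exposed to smoking. After adjustment, the breastfeeding difference should shrink to about zero, while prenatal smoking remains associated with lower diversity.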